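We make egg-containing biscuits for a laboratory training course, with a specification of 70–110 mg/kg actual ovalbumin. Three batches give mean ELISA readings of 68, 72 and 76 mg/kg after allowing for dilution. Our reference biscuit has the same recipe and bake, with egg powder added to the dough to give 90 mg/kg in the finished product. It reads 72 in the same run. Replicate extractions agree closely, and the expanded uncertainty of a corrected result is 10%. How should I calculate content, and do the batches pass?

Divide each reading by 0.80, the recovery of your reference, and accept all three batches provided the routine run checks pass.

A single factor becomes unsafe when the reference is far more concentrated than the sample. In baked food, egg recovery can be around 80% near 100 mg/kg yet only about half that at a few mg/kg, even with an identical recipe and good replicates. Your reference contains 90 mg/kg and reads almost the same as your batches, so you are applying its recovery at the level where you measured it.

1. Confirm that the kit controls passed and that the diluted extracts fell within the standard curve. Check that samples and reference are both expressed as ovalbumin per kilogram of finished biscuit.
2. Confirm the reference value by dividing the mass of ovalbumin added by the mass after baking. You have already quoted 90 mg/kg on that basis, so no further allowance for water loss is needed.
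3. Calculate recovery as mean reading divided by true content. Here that is 72/90 = 0.80.
4. Divide each batch mean by that recovery. The readings of 68, 72 and 76 become 85, 90 and 95 mg/kg.
5. Apply your 10% uncertainty. The intervals are 76.5–93.5, 81–99 and 85.5–104.5 mg/kg. Each lies wholly within 70–110, so all three batches meet the specification.
6. Report the raw readings, the corrected contents, the uncertainty and the reference concentration, so that anyone reusing the factor can see where it applies.

You do not need additional references for this decision. If you later have to judge carryover into an egg-free biscuit at a few mg/kg, bake references around that limit and measure recovery there. For these batches, your existing reference and the ordinary calculation are appropriate.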